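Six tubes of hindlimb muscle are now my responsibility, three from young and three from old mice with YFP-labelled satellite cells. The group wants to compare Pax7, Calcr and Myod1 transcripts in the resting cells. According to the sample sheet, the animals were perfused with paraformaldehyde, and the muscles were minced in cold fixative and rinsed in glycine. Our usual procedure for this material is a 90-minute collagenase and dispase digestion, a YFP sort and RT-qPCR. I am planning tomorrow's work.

The paraformaldehyde went in before any enzyme did, and that settles whether 90 minutes is acceptable. In living muscle, digestion activates p38 and JNK, and the stem cells start losing their resting character before they reach the sorter. If I needed live, potent cells, I would inhibit both kinases and cut the incubation short. Fixed cells cannot signal or transcribe, so inhibitors would have nothing to prevent. A shorter digest would only release fewer cells from crosslinked tissue. I will use the usual procedure.

First, I will confirm that all six samples had the same fixation time, then arrange them so that young and old alternate through each step.

Second, I will wash the tissue in cold, RNase-free PBS and digest it for the full 90 minutes at 37 °C with gentle agitation, using one batch of enzyme.

Third, I will triturate, dilute in cold buffer, pass the suspension through a 40 µm strainer and pellet the cells. I will resuspend them with RNase inhibitor and a DNA stain.

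Fourth, I will sort single, nucleated, YFP-positive cells, setting the gate against similarly fixed muscle without the reporter. Dye exclusion cannot serve as a viability gate in fixed material. I will aim for equal cell numbers from each mouse and rerun a little of the sorted sample to check purity.

Fifth, I will extract RNA with a kit made for fixed samples, including proteinase K, heating to reverse crosslinks and DNase treatment.

Sixth, I will reverse transcribe with random primers and use short amplicons, since the RNA may be fragmented. Each sample gets a control without reverse transcriptase.

Finally, I will normalise to reference genes that are stable with age and compare the groups with each mouse as one replicate. With three per group, I will show every point and be cautious about small differences.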